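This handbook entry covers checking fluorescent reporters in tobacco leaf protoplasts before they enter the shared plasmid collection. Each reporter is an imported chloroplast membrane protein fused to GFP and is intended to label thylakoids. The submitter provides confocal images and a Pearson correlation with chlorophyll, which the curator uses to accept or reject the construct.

1. Schedule expression during the donor plants' daytime to favor healthy cells.
2. Incubate transfected cells in W5 for 12 hours at 22 °C, half under growth lighting and half covered. Darkness permits import but can halt thylakoid delivery, making good reporters look stromal.
3. Treat a soluble stromal marker identically, to check that light does not shift everything onto chlorophyll.
4. If only the reporter shifts, judge it from illuminated cells, expecting a correlation around 0.7. Keep both halves, because the evidence comes from one Arabidopsis protein and tobacco needs checking.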